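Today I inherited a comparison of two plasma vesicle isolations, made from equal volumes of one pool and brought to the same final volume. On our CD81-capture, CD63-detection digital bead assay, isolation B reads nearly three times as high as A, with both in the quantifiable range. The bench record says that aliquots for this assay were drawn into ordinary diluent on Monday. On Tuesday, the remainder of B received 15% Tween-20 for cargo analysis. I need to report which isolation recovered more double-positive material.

A nearly threefold gap with Tween-20 in the record makes me check the order of events. Concentrated Tween-20 can inflate a two-marker reading, probably by splitting vesicles into pieces that each keep both proteins. But it has to be in the material assayed. These aliquots were drawn the day before it was added, and both went into the same diluent, so it cannot explain the difference. I will subtract the blank, convert through the usual calibration curve, and report that B recovered more double-positive material.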